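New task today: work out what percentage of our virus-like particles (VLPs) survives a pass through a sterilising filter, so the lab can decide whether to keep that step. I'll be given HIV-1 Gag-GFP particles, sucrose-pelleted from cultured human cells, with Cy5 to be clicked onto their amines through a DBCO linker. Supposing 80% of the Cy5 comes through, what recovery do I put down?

The natural move is to write 80%. But in these stocks most dye sits on the minority of co-purified extracellular vesicles, and few VLPs are detectably labelled. I'd mainly be measuring vesicle recovery.

Before calling these VLPs labelled, I'll react mock-transfection vesicles at my stock's vesicle concentration (total minus green counts) and image both colours at super-resolution. I expect vesicles to explain the Cy5, which I'll record only as an average over all particles. The filter decision will rest on GFP-positive particle numbers after filtration divided by those before.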